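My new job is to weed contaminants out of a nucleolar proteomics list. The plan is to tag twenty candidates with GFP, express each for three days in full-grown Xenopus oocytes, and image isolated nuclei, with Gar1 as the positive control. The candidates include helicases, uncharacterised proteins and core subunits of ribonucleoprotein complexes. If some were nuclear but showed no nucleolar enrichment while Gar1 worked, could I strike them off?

The two methods ask different questions. Proteomics inventories what a structure already contains, while my test asks what can be added to it afterwards. Anything built in early and then rarely replaced could pass the first test and fail the second.

The nucleoli in these oocytes will be complete before any of my fusions is translated. So I risk false negatives, and I suspect they would fall mostly among the core subunits. I could be discarding some of the most permanent residents as contaminants. Gar1 can't protect me, since it accumulates in oocyte nucleoli while Dkc1 and Nop10, members of its own complex, don't detectably do so. Their sites are probably taken and slow to come free, in which case extra mRNA is unlikely to help.

I'll therefore mark oocyte negatives as unresolved. Dkc1 accumulates in embryos, so I'll pilot the core subunits there from the start, and add any other intact, nuclear fusion that fails. I'll inject 100–500 pg at the one- or two-cell stage and image after gastrulation, with Dkc1 alongside. Success isn't assured for the others, but any candidate with a nucleolar to nucleoplasmic ratio clearly above one in unwashed embryo nuclei stays on the list.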